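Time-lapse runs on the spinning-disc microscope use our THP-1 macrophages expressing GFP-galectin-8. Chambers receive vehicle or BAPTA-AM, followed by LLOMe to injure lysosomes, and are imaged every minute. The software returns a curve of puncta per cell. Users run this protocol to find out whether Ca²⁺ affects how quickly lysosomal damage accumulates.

1. Fix parallel chambers at several times and immunostain endogenous galectin-3 and LAMP1. Galectin-8 may need a local Ca²⁺ signal to reach a lesion, so a flat GFP curve can conceal continuing injury. Faster imaging cannot recover recruitment that never happens.
2. Include vehicle, BAPTA-AM and equimolar EGTA-AM, each with and without LLOMe. The slower chelator helps reveal dependence on fast, local signals.
3. Choose a dose and times that give clear, unsaturated galectin-3 labelling in vehicle, so that changes in either direction are visible.
4. Segment each channel on its own, since damaged lysosomes may lack GFP.
5. At each time, subtract the uninjured mean of galectin-3-positive compartments per cell from the injured mean. Compare arms within each independent experiment to control for daily variation.
6. Plot separately the fraction of those compartments carrying GFP. This tests the reporter, which matters because the dependence is unproven for LLOMe and overexpressed galectin-8.
7. Follow preloaded dextran release to assess early leaks or confirm protection, because galectin-3 favours later, extensive damage.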